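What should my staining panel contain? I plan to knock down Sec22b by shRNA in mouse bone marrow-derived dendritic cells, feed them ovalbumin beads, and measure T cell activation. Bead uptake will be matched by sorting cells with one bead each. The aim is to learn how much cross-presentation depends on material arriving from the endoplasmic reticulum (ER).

Best answer: Unequal phagocytosis is the obvious concern, and your sort handles it.

But a broad intervention is answering a narrow question, and whatever else it breaks gets counted in the answer. Stripping aromatic residues from the protein TDP43 stops droplet formation and harms RNA splicing, yet two of those residues support splicing separately, so droplets get undeserved credit. Your knockdown risks flattering ER delivery in that way.

It can all but eliminate storage endosomes marked by IRAP and syntaxin 6, possibly by misrouting IRAP, while ER and lysosomes look fine. Without IRAP, phagosomes mature early and cross-presentation suffers, though its share of the knockdown defect is unknown.

Stain Sec22b, IRAP and syntaxin 6, adding GM130 for the Golgi and LAMP1 as a stable control. Take ten or more unsaturated confocal planes at constant settings, and graph both endosome markers against each cell's remaining Sec22b. Because the evidence involves one hairpin, test whether resistant Sec22b restores endosomes and presentation.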